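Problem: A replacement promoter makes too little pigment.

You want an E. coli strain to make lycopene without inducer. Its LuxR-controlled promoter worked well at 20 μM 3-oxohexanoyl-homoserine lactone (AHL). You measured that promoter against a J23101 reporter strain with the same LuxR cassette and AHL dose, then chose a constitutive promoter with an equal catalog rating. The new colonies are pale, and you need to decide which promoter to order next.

Such ratings come from dividing a promoter's reporter synthesis rate by that of J23101. LuxR with AHL can repress J23101 without affecting growth, so your target rating may be severalfold too high. The replacement could therefore be overloading the pathway. Remeasure the reference with solvent alone, divide the induced promoter's rate by that value, and choose a part matching the new rating. Evidence for this repression is limited, so confirm it before ordering by comparing J23101 with and without AHL, in strains with and without LuxR. Use the culture containing both only for diagnosis.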